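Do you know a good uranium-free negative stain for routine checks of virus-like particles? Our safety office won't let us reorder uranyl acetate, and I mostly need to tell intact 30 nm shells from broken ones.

I'd use 2% methylamine tungstate, sold ready to use as Nano-W. It spreads evenly, has a fine grain and is near neutral pH. Contrast is softer than with uranyl acetate, but ample for 30 nm shells.

1. Glow discharge a carbon-coated grid for about 30 seconds.
2. Apply 3 to 5 µL of sample at 0.05 to 0.2 mg/mL for a minute.
3. Blot and wash briefly on two drops of water, or buffer if your particles need salt.
4. Touch to one drop of stain, blot, then sit on a second for 30 seconds.
5. Blot from the edge, leaving a thin film, and air dry.

The best alternative is 2% ammonium molybdate at pH 7, which is often gentle on fragile particles but gives less contrast. Neutralised 2% phosphotungstic acid is cheap and fine for sturdy shells, though it disrupts some viruses. Lanthanide replacements such as UranyLess can work too, but precipitate with phosphate.

Score breakage by gaps in the outline, arcs and collapsed shapes, since intact empty shells can also fill with stain and look dark inside. For your first session, stain a known good batch alongside a deliberately damaged aliquot. If the good batch looks broken, fix it with 0.1% glutaraldehyde for five to ten minutes in an amine-free buffer before staining.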